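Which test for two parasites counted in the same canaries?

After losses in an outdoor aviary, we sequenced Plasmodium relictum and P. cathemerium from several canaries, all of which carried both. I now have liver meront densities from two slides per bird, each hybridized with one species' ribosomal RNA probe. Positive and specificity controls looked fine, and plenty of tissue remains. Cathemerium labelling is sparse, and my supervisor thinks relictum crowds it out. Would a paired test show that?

Best answer: Compare each bird's combined species count with a genus-wide probe on an adjacent section before you test anything. Sparse labelling may mean that a probe is missing meronts, which can happen in mixed infections despite good controls. A paired test would treat that loss as biology.

Cut fresh serial sections with the genus slide in the middle, and measure meront densities over the same regions: R for relictum, C for cathemerium and G for the genus. Repeat some genus sections to learn how much counts differ by chance.

When R + C agrees with G, use R/(R + C). When it is clearly higher, look for cross-hybridization or weak genus staining. When it is lower, list 1 − (R + C)/G as unassigned and give relictum's share as R/G to 1 − C/G. Don't split the remainder proportionally, as it could all be cathemerium. The range holds only if there are just these two species and the genus probe sees them equally well.

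If you can't run the genus probe, report only which species were detected. And even a share securely above half wouldn't demonstrate crowding out, since you don't know when or in what order the infections began.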